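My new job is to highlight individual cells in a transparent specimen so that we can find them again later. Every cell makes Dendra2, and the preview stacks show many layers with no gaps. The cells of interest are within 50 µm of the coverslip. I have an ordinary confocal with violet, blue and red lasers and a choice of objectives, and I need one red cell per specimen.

Violet light at 405 nm would also mark the layers above and below, so I need primed conversion, in which blue light primes Dendra2 and red light converts it. No beam-separating optics are required. Through an NA 1.30 objective, I'll scan inside the cell at about 2 µs per pixel with 473 nm (2–4 µW) and 635 nm (1–2 mW) on simultaneously, for up to a minute. That should confine conversion to about 4–8 µm axially, widening with depth. Those figures come from gels, so I'll verify each cell in side views.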